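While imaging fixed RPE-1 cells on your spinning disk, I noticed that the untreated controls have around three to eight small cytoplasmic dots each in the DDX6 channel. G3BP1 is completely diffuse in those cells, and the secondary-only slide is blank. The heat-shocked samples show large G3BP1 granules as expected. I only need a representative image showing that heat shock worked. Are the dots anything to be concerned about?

No, those dots are almost certainly P-bodies. DDX6 is a core P-body protein, and three to eight per cell is normal for unstressed cells. Diffuse G3BP1 shows that your controls have no stress granules, and the blank secondary-only slide rules out secondary antibody aggregates.

Go ahead and take your image, using G3BP1 to show that heat shock worked, with identical acquisition and display settings for both conditions. If you include DDX6, note in the legend that it marks constitutive P-bodies. It may also appear in or beside the granules after heat shock, which is expected.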